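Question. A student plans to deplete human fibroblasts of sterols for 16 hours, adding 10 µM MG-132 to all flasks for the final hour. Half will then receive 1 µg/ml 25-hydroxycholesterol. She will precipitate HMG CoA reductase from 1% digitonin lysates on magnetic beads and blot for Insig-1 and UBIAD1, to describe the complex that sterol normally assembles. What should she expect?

Model answer. She wants the normal state, but will observe only cells exposed to an experimental aid. When such an aid acts on living material, its effects appear in every sample and pass for nature. A genetic line used to label fly neurons, for instance, can apparently stunt their branches, so that many bright examples all understate the cell's reach.

Here the aid is MG-132, and the structure at risk is the complex. The direction cannot be deduced, but the little evidence available predicts well-preserved reductase, increased Insig-1 and reduced, though not necessarily absent, UBIAD1. Possibly the rescued enzyme makes enough isoprenoid to displace UBIAD1. Two impressive bands could persuade her that the faint third is unimportant.

Because the inhibitor can weaken a real interaction while flattering the controls, she should omit it and limit sterol treatment to 45 minutes, with no geranylgeraniol or extra mevalonate. Both partners should then rise relative to precipitated reductase. Any negative from her original design means only "undetected in proteasome-inhibited cells" until repeated with and without the drug.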